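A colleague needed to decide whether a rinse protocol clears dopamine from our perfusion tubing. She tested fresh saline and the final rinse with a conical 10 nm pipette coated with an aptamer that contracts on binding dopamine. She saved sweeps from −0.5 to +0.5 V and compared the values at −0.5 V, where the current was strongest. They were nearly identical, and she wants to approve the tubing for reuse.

Matching readings can arise at that polarity even when dopamine remains. Contraction concentrates the layer's charge, boosting the strong current, but apparently also hinders ion movement, offsetting the boost. On the weak branch, both changes reduce current.

Approval should wait until she recomputes I_rinse/I_saline − 1 at +0.5 V from her saved sweeps. A drop beyond blank variation suggests carryover. Since cancellation varies, she should check both polarities with saline spiked at her acceptable carryover limit. An unchanged rinse supports reuse only if that spike clearly lowers the positive current.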